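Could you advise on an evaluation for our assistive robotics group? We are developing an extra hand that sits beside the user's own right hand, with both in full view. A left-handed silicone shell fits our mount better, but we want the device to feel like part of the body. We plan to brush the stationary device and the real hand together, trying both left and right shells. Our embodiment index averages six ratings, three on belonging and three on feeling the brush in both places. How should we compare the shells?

Split your index, and base the choice on the belonging items. Beside a visible real hand, a wrong-sided hand can produce about as much doubled touch as a matching one while feeling less like part of the body. Half your index may therefore barely respond to the shell, which would roughly halve the gap in points and could make the left shell look just as good.

1. Define separate scores for owning the device, owning two hands at once, doubled touch and disowning the real hand. Include side-neutral wording such as "The device felt like my hand."

2. Register device ownership as primary and touch as secondary. Predict lower ownership with the left shell and little change in touch. Vivid touch on that shell does not establish that users accept it as theirs.

3. Test everyone with both shells in counterbalanced order. Allow about 25 users for ratings, or about 50 if you include step 6, and refine those figures with a pilot.

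4. Calculate each user's ownership with the right shell minus ownership with the left. Run a paired t-test and report the confidence interval. This is the cost to weigh against easier mounting.

5. Calculate the same difference for touch. To show that ownership suffers more, test the ownership difference minus the touch difference against zero. To claim equal touch at the 5% level, show that its 90% confidence interval lies within a margin fixed beforehand.

6. Stage a harmless threat to each shell and compare skin conductance responses, which checks ownership without relying on wording.

7. Ask whether the touches came at once or alternated, and compare those ratings. Confirm too that users still feel their real hand is theirs.

Evidence for preserved touch is limited and comes from rubber hands, so let step 5 establish whether it holds for your device.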